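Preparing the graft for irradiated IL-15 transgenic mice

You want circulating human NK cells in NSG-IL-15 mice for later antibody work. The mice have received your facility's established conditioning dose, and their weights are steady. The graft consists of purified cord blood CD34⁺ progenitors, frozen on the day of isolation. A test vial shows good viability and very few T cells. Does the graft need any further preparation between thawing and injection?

The usual approach is to wash, count and inject, and its weakness is that washing cannot switch off an activated cell. That matters for mature NK cells expanded on feeders with IL-15 and IL-21. In irradiated IL-15 transgenic hosts, they can release IFN-γ and cause weight loss within two days, severely with some donors. Limited evidence supports giving those cultures two to four final days without cytokines.

This graft, however, consists of progenitors frozen at isolation. It contains no expanded effectors, and its NK cells will develop inside the mouse over weeks. Holding it in cytokine-free medium would only risk losing progenitors, so proceed as usual.

1. Thaw the cells quickly, dilute them gradually and wash them.
2. Count viable cells and promptly inject your established dose intravenously.
3. Follow weight and condition under your approved humane endpoints.
4. Stain blood for human CD45, CD56 and CD3 at your normal reconstitution checks.

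If the mice lose weight early, investigate radiation tolerance, hydration and infection with the veterinary staff.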